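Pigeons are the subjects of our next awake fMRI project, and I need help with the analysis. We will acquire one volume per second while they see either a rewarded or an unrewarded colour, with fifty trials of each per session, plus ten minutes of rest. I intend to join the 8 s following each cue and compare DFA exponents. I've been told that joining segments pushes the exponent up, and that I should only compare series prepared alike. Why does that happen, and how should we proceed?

The rise occurs in young adults' visual working-memory fMRI with 10 s segments and a 1.8 s repetition time. There, joined segments generally give a higher exponent than the intact run, and most of the gap from rest disappears once rest is segmented and shuffled too.

Its cause is unknown. Joined series scale over a shorter range, which may emphasise the smoothness of the haemodynamic signal. Joining may also change the rhythm of evoked responses, in which case a difference between your colours could reflect response strength. Identically processed conditions can be compared under either explanation.

With pigeons and your timing, assume neither that the exponent rises nor that it survives joining. An intact run is therefore an unsuitable reference. I would do the following.

1. Average preprocessed BOLD within your atlas regions.
2. Extract 8 s from each cue onset and join each colour's fifty segments in order, giving 400 points.
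3. Divide 400 s of rest into nonoverlapping 8 s pieces and shuffle them. Their order and gaps differ from the trials', so this baseline may leave some bias.
4. Run DFA with quadratic detrending, taking windows from both ends of each series.
5. Average the fluctuation functions across sessions for each region and condition, then fit log-log slopes over one shared range of small scales.
6. Model condition with regions as random effects, and examine individual regions, where effects can far exceed the global one.

If you need to know whether the average evoked response explains a colour difference, subtract each colour's mean response from its segments and refit over those scales. Treat a difference that disappears as evoked. One that remains does not by itself establish altered fractal dynamics.

Make rewarded versus unrewarded colour your primary contrast, with shuffled rest as the secondary reference, and report both globally and regionally as differences between conditions.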